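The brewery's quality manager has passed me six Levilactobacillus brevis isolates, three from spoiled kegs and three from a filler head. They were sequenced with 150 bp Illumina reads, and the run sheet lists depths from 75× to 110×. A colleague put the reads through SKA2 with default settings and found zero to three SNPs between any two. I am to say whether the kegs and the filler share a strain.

A hasty report could mistake lost SNPs for close kinship if the reads were shallow. Below roughly 30×, real k-mers often miss SKA2's default minimum count of 5, and distances shrink. But my lowest depth is 75×. At k=31, that gives k-mer coverage of up to 75 × 120/150 = 60, comfortably above five even after ordinary quality filtering. The default suits these data, so I'll use the distances as they stand. I'll report that the keg and filler isolates are nearly identical, consistent with one shared strain.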